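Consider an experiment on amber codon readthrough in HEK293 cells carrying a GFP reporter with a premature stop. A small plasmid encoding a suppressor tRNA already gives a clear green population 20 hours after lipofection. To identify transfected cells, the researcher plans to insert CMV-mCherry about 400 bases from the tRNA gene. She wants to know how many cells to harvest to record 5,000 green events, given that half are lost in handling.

The existing positive fraction is a poor guide. A strong Pol II cassette can inhibit a Pol III tRNA gene on the same plasmid, reducing green cells severalfold, potentially below 2%. Tandem and convergent arrangements both suffer. The red percentage and the brightness of the remaining green cells can still look normal.

Preferably, co-transfect mCherry on a separate plasmid, and check the tRNA backbone for other Pol II cassettes. If one plasmid is essential, test a weaker promoter and provisionally budget for tenfold fewer positives.

Pilot the tRNA-only, combined and two-plasmid designs at equal copy numbers, balancing mass with promoterless DNA. Include mCherry alone for background and an inactive-cassette version for size effects. At 12 and 20 hours, score green cells as a percentage of all live cells, separately from brightness. Then calculate:

Cells to harvest = desired events ÷ (positive fraction × recovery).

At 1% positive, she would need one million cells. Evidence for this effect is limited to closely spaced promoters in one cell line, so her pilot should set the final number.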